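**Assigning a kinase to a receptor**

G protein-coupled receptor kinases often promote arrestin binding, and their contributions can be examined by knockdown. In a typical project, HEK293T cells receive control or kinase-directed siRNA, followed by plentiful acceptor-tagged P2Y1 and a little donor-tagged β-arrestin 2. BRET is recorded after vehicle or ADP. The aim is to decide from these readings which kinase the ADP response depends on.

A knockdown cannot visibly reduce a response that is already hidden in the controls. Plentiful P2Y1 recruits arrestin through constitutive activity, so ADP may add almost nothing, and an important kinase can look dispensable.

Begin by lowering receptor expression in control cells. Keep arrestin plasmid constant, for example at 100 ng per well of a six-well plate, and screen receptor plasmid from 1 to 1,000 ng in half-log steps. Hold total DNA equal with empty vector. Expose each transfection for 15 minutes to vehicle, 10 µM ADP or the inverse agonist MRS2500 at 1–10 µM. Calculate ΔBRET as the acceptor/donor emission ratio with ligand minus that with vehicle.

Overloaded cells show high basal BRET, a negative MRS2500 response and little ADP response. With dilution, the first two should diminish as the third grows. Run the knockdowns where ADP gives its greatest consistent increase, after verifying stable donor luminescence, and report baselines as well as changes. The best amount has not been established across constructs or cell lines, so repeat the series whenever either changes.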